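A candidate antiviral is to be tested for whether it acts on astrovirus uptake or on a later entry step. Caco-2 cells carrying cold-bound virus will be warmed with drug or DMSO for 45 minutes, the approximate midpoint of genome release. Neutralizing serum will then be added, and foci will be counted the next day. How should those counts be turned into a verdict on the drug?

Every focus in a serum-treated well comes from virus that the serum failed to block. The count therefore measures escape from that serum, and the design follows from this.

Let N(t) be the foci without serum after warming for time t, and let E(t) be the fraction that has escaped. If a fraction b of the remaining virus survives neutralization anyway, the count with serum is

A(t) = N(t)[E(t) + b(1 − E(t))].

Before warming, E should be zero, so A(0)/N(0) estimates b. If many foci survive then, improve the antibody treatment or the temperature control and start again. Once b is negligible, E(t) = A(t)/N(t).

Now suppose that the drug slows escape k-fold, so that its curve is E(t/k). The gap between vehicle and drug is E(t) − E(t/k), which cannot exceed E(t). Sampling while vehicle escape is low leaves little room to see an effect.

Forty-five minutes may be such a time. In at least one human astrovirus in Caco-2 cells, escape trails measured genome release, reaching halfway at around one hour with one monoclonal and two hours with one serum. Your own E(t) must therefore be measured.

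Run DMSO-only pairs, with and without serum, at 0, 30, 60, 120, 180 and 240 minutes. Go earlier if the 30-minute value exceeds 0.5, and later if the curve ends below 0.5 or still rising. A straight line between the warmed points flanking 0.5 gives

T = t₁ + (0.5 − E₁)(t₂ − t₁)/(E₂ − E₁).

Compare drug and vehicle at T. To estimate k, obtain the drug's curve with an identical serum step and divide its half-time by T. Check that ratio against the fold change in antibody-free neutral red release. Similar slowing in both supports an early step common to both readouts, while slowing of release alone points toward a later one.

Run the DMSO curve first, and assign the drug's step once both ratios are in hand.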